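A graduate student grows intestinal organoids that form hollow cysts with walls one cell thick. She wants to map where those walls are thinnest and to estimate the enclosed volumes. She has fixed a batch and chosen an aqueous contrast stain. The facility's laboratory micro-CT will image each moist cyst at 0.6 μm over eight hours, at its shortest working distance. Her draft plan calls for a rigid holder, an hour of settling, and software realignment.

**Question 1. What is the most important omission from her plan?**

Nothing protects the cyst from radiant heat, so she should wrap its container in reflective Mylar. During a long exposure near the source, heat can blur a thin wall or cause it to cave in, corrupting the thickness map. Settling does not stop heat from arriving later, and realignment cannot reverse deformation. The film reflects heat yet lets nearly all the X-rays through.

**Question 2. How should she prepare and scan a cyst?**

She begins with confocal imaging, because preparation can shrink the tissue and its cavity, possibly owing to the stain's osmolarity. She then stains the cyst, lowers it into just-melted cocoa butter in a plastic straw about 4 mm wide, and lets the butter harden into a gentle support that retains moisture.

She covers that part of the straw with a few snug layers of Mylar, anchors them outside the imaging field, and verifies clearance all the way round. Once the mount has equilibrated, she compares projections acquired minutes apart at an identical angle. Persistent motion calls for further layers or more distance. She then scans at 0.6 μm, stitching fields for any oversized cyst.

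**Question 3. What background should she expect, and how should she check her results?**

She should expect a smooth background. Cocoa butter's crystals do not produce noticeable grain here, probably because attenuation is similar throughout, although strongly phase-sensitive imaging might differ. She should start with a simple threshold and correct only those voids or textures she actually finds.

The wall should be distinct and continuous, and histology should confirm its identity. Comparing cavities with the confocal images will reveal shrinkage, which makes CT volumes underestimates. Because support for shielding is slight and the ideal layer count is unsettled, she should also image a spare wrapped and afterwards bare, as heat damage may be irreversible.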